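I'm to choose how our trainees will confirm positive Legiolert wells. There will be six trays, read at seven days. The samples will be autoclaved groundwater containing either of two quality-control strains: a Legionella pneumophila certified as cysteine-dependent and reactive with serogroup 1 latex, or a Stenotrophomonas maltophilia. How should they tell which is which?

Paired plates, with and without cysteine, followed by latex would be customary. Those are pass-or-fail criteria, and such criteria shortchange any true case that departs from the textbook. With natural groundwater that matters: some L. pneumophila form typical colonies but grow sparsely without cysteine and react with neither latex, so they must stay presumptive until mip qPCR or MALDI-MS identifies them.

But an odd strain has to be in the tray before it can be misjudged. Autoclaving kills the native organisms, and our only Legionella is certified to pass both tests. S. maltophilia grows readily without added cysteine.

I'll have them streak both agars, run the latex, and confirm the cysteine-dependent, agglutinating isolates.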